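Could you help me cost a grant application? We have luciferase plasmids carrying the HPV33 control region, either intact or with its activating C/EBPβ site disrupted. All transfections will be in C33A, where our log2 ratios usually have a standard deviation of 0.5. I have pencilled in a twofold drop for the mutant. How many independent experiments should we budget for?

Hold off on the budget, because your best guess for mutant/wild type in C33A is about 1. Replication cannot recover a drop that the cells do not produce. This line has little or no BRM and BRG1, the SWI/SNF ATPases that assist C/EBPβ, although that explanation is unproven.

1. Fund a pilot in C33A, HeLa and, ideally, primary keratinocytes. In HeLa, anticipate roughly a fourfold drop. The evidence is limited, especially for HPV33 in keratinocytes, and laboratories disagree, so you need your own figures.
2. Blot for both ATPases and the C/EBPβ isoforms LAP and LIP.
3. Include an established activating-site mutant as your positive control. Extra LAP stimulates the promoter even in C33A, so overexpression cannot qualify a host.
4. For each responsive host, budget n = 8(s/d)² + 2 experiments, where s is its pilot standard deviation of log2 ratios and d is the log2 effect sought. This gives about 80% power at two-sided 5%.

If s remains 0.5, detecting twofold takes about four experiments. Keep C33A only as a comparison.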